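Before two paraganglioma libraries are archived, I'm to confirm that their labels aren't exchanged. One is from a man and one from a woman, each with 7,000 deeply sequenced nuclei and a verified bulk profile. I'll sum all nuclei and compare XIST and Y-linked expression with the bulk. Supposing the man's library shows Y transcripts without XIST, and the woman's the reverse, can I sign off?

Dropout might make an absent transcript meaningless in one nucleus, but hardly across 7,000 at this depth.

I am treating pooled nuclei as a counterpart of bulk tissue, and isolation can rebalance the cell types. Probably through that imbalance, normal nuclei can tug a tumor away from its bulk-defined subtype. If I were subtyping, I'd start from neoplastic nuclei only and test that choice on the bulk pairs, given the inconsistent results between labs.

The proportions may well be off here too. To mislead me, though, the normal cells would have to point to the other patient, and every fibroblast or macrophage comes from the same person as the tumor around it. No reweighting of a woman's cells produces a man's Y-linked expression. That result would rule out the exchange, so I'll sum everything and sign off if it appears.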